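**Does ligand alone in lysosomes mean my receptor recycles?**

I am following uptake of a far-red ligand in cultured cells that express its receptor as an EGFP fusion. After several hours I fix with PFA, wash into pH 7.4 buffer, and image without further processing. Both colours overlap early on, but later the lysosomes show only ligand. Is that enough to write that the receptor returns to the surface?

**Best answer**

Not yet, because the tag could be present but dark. The fraction of EGFP that fluoresces is about 1/(1 + 10^(6 − pH)), which gives 3–9% at pH 4.5–5. Dyes such as Alexa 647 keep shining there.

You might expect PFA and neutral buffer to take care of that. However, lysosomal GFP can stay invisible after both and then show up once the membranes are permeabilized. That makes step 3 the essential one.

1. Pulse cells with fixable dextran for one hour and chase for six. Run your uptake, including untransfected and no-ligand dishes.
2. Fix duplicate sets for 15 minutes in 3.4–4% PFA.
3. **Incubate one set in neutral PBS containing 0.25 mg/mL saponin for 20 minutes at room temperature.** Keep the other free of detergent.
4. Stain the saponin set for LAMP-1. Image everything in neutral buffer without changing acquisition or display settings.
5. Subtract background and compare GFP inside dextran-positive compartments. Use dextran for both sets, since LAMP-1 also picks up late endosomes, where GFP may survive better.

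Signal that emerges with saponin means the tag arrived and was masked. Your no-ligand dishes tell you whether ligand drove it there.

If nothing emerges, try an anti-receptor antibody and lysosomal protease inhibitors, because detergent cannot bring back digested GFP. Write "not detected" and specify whether you permeabilized.

Also follow total receptor for 24 hours by immunoblot or flow cytometry, with a probe that does not compete with ligand. A decline supports degradation, although a steady level does not rule out delivery.

Support for this unmasking is narrow and qualitative, and residual acidity has not been proven to cause it. Your paired dishes will show whether it matters in your cells.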